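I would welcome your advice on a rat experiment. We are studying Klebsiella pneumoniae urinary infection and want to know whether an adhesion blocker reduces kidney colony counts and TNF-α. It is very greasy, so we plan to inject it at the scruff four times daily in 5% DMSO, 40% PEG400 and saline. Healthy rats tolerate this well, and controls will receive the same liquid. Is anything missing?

The 40% PEG400 stands out, because that strength stops Pseudomonas aeruginosa growing. Combined with 5% DMSO, it can lower organ counts and inflammation far from the needle. Your controls could be partly treated, hiding a benefit that no subtraction restores.

Whether Klebsiella responds similarly is uncertain, and healthy rats cannot tell you. Put inactivity ahead of solubility by trying 10–20% w/v aqueous hydroxypropyl-β-cyclodextrin. Check your strain's growth in it, then compare it with equal-volume saline in infected rats on your regimen. Use it only if both readouts barely move.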